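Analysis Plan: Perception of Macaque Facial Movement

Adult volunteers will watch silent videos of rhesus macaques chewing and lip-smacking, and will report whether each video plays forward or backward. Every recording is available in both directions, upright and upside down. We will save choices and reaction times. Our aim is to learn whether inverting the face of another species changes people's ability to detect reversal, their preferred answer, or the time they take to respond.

Each response will arise from an impression of how natural a video looks, and both reversal and inversion can disturb that impression. If orientation varied randomly between trials, volunteers might associate upright with "forward" and lose time adjusting to inverted faces. A fully shuffled schedule could thus introduce criterion and speed differences that we would wrongly assign to face perception.

Our principal safeguard will be to hold orientation constant within a block and change it only at a break. Half the volunteers will begin with upright faces and half with inverted faces. Each block will contain equally many forward and backward videos in random order.

The same recordings will appear in both orientations. We will code each for blinks because, with human faces, blinks aid discrimination and clips without them attract "forward" answers. Responses will be accepted only after the video ends, keeping exposure constant.

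For every volunteer and orientation, H will be the proportion of forward videos judged forward, and F the proportion of backward videos judged forward. We will derive sensitivity as d′ = z(H) − z(F) and criterion as c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. Reaction times will be log-transformed.

Each outcome will be modeled with orientation, block order and their interaction. Each criterion will also be compared with zero, since a general preference for "forward", shown by negative c, can outlast blocking. We expect any upright sensitivity advantage to be preserved. We will report confidence intervals, because small criterion or speed differences could remain undetected.

The rationale rests on limited evidence from human talking faces. Its mechanisms are unconfirmed, and it has not been tested with macaque footage. If recruitment permits, we will randomize volunteers between this schedule and a shuffled one, with identical trial counts and exclusion rules, and test the design-by-orientation interaction.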